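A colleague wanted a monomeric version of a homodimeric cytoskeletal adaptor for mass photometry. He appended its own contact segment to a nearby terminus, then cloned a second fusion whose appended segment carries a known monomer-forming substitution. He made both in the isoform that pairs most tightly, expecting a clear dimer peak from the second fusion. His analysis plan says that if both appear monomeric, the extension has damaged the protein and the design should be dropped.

That rule could discard a working design. A substitution that separates two mutant subunits may still allow a tethered segment to cap an undamaged surface fully. Choosing the tighter isoform offers no guarantee, because it may also hold the partner-like segment harder.

Shuffle the segment's residues to displace its main contacts, leaving the linker unchanged. Measure this alongside the native fusion and unfused adaptor, matching isoform, concentration and buffer. Dimer loss is specific if the shuffled fusion pairs like unfused protein. That check matters, since this advice rests on one enzyme.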